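Why might an estimate change when the thing estimated hasn't? Neuroscientists calculate how strongly one burst of firing begets the next. With slow imaging of a small, fixed set of neurons, the answer comes out too low. Include more neurons and it climbs, though the brain is the same.

Molecular biologists see something comparable when they test gene-silencing RNAs against a fluorescent reporter. The same RNA can appear weaker when its target sits in a longer insert, possibly because of folding. Each figure blends the intended quantity with another.

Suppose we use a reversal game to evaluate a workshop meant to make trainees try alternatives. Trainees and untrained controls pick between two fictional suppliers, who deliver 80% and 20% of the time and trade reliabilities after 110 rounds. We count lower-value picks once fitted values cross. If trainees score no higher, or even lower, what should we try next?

Before strengthening the workshop, examine the blend. A second ingredient flatters whichever group has more of it, and that group can be the controls. Habit is our neuron count. If training loosens habits, controls gain apparent exploration, and we might abandon a useful course.

Remember that after the trade, the lower-valued supplier is usually the accustomed one. Loyalty to it can outlive the relearning of values by dozens of rounds, so waiting for crossover settles nothing. Refit all rounds with separate terms for value and for a slowly fading record of past choices, estimating the fading rate, since one-round stickiness misses slow habits. Then simulate habit-only and randomness-only group differences on this schedule. If the analysis tells them apart, report the workshop's effect on each. Otherwise, report a lower-value choice rate and give both readings.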